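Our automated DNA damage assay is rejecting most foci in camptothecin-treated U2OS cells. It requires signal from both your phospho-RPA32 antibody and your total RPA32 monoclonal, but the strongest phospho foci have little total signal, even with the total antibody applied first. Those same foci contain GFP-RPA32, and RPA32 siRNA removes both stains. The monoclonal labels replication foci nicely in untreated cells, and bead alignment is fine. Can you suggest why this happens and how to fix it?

Most likely, the monoclonal binds poorly to hyperphosphorylated RPA32. Camptothecin drives heavy N-terminal phosphorylation, which can alter or hide an epitope. Your GFP and siRNA controls show the foci are real, and applying total first makes antibody competition unlikely.

- To confirm, treat fixed, permeabilized cells with lambda phosphatase for 30 to 60 minutes at 30°C, with and without inhibitors. Total signal should recover as phospho signal disappears.
- If it does, use an antibody against the RPA32 core or C-terminus, or against RPA70.
- If it doesn't, suspect poor access within dense foci, and try brief cold 0.2% Triton pre-extraction or another clone.

Meanwhile, reanalyze your images using phospho foci within a nuclear mask, or GFP-RPA32 as the second marker, since the current rule undercounts the strongest damage.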